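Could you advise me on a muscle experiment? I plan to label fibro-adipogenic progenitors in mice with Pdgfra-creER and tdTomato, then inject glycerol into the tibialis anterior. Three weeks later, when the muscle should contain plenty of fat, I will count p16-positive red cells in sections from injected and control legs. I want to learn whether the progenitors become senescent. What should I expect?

Add perilipin and PDGFRα antibodies to the p16 stain, and score red adipocytes separately from red, PDGFRα-positive, perilipin-negative progenitors. Tomato records ancestry, so a progenitor that becomes fat stays in your total. In mouse marrow made fatty by repeated mechanical injury, adipocytes can hold most of the p16 signal. In muscle that is a risk to check, and I cannot predict the split. Compare each population with the control legs. Claim progenitor senescence only if their own positive fraction rises and an arrest or DNA damage marker agrees.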